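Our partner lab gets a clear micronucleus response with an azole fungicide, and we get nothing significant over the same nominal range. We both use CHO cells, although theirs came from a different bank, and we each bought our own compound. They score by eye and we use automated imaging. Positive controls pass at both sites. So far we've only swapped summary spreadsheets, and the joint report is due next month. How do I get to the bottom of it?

My first suspect is scoring, since imaging can reject the crowded or misshapen cells that carry micronuclei. Swap coded slides or plates this week, score them both ways, and inspect your rejected images. Passing positive controls doesn't rule this out.

If the scores agree, look at exposure. Compare full protocols and cytotoxicity curves, especially treatment length, recovery, cytochalasin B and serum, which binds many azoles. You may be underdosing, or their positive may occur only with precipitate or above about 60% cytotoxicity.

Ship compound and cells now too. Run both lots at both sites under one protocol, measuring concentrations in the medium. If the response follows the lot, check identity and purity. Otherwise, test both cell stocks side by side.

If time runs out, report both results and what you've excluded.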